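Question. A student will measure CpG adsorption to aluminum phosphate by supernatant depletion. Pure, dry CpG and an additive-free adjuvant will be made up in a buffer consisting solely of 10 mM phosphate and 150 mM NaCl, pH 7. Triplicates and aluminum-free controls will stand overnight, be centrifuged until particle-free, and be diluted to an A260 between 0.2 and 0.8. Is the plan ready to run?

Model answer. Concentrated DNA could exceed the spectrophotometer's linear range, but the dilution takes care of that. The deeper assumption is that everything missing has been bound. Measurements by difference run high when a second process removes the same material, and here that would make a weak adsorbent look better than it is.

Such a process needs an agent. The detergent LDAO can be one: at 0.05% it appears to precipitate free CpG invisibly, even in neutral saline and in aluminum-free controls. Reports conflict, so where LDAO is present, partial binding to a negatively charged adjuvant calls first for a recovery check without detergent.

These ingredients, however, include no detergent, and no antigen stock that could carry it in. The plan is ready. Read against buffer, correct for dilution, and calculate the bound fraction as 1 − (supernatant concentration/control concentration).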